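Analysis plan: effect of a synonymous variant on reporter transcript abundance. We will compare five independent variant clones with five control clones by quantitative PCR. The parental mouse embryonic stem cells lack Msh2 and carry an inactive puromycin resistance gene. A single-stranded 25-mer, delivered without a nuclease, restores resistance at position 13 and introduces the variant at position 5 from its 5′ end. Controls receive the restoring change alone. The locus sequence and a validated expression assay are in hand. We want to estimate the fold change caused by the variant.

The comparison depends on the variant clones actually carrying the variant. With an ordinary backbone, only around one resistant clone in ten is likely to do so. The oligo's 5′ arm appears to be cut by an endonuclease after annealing, which separates the variant from the selected base. Grouping clones by oligo would then largely compare controls with controls and hide any effect.

1. We will protect the bonds immediately 3′ of the variant by making linkages 5–6, 6–7 and 7–8 phosphorothioate. All others will be phosphodiesters. Position 5 will be ordinary DNA, and position 13 will be a locked nucleic acid. This placement should preserve the variant in most colonies. A terminal block would miss the internal cut, and one spanning positions 8 to 11 would leave vulnerable bonds beside the variant.

2. We will pilot protected and unprotected oligos in parallel, because support for this design comes from a single reporter locus. Plating will be generous, as a 5′ mismatch reduces yield even without mismatch repair.

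3. For each oligo, we will record resistant colonies per cell and the sequenced fraction p with both changes. The design with the larger product will be preferred.

4. We will choose the smallest colony number n for which Binomial(n, p) gives at least five variant clones with 95% probability. This is seven when p is 0.9, ten at 0.7 and sixteen at 0.5. If the pilot supports high retention, we will sequence ten and keep spares.

5. Clones will enter the variant group only after sequencing confirms both changes. Picks will come from separate transfections to ensure independence.

6. We will estimate the difference in mean log normalised expression between genotypes, treating each clone as one replicate, and report the fold change with its 95% confidence interval.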